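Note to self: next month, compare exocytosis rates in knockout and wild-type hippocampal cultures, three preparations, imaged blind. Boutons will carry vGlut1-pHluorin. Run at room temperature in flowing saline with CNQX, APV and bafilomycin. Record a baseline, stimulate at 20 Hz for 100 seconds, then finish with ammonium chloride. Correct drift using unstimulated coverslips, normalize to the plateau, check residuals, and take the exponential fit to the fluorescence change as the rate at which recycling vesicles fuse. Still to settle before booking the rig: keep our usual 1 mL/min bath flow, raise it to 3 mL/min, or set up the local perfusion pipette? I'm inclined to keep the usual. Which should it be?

The signal here is triggered electrically, with the drugs already in the bath, so its rise does not wait on solution exchange. Only the ammonium chloride has to arrive during the recording, and that provides an endpoint. Slower delivery delays the final level without altering the time constant fitted earlier.

Flow also clears whatever stimulation produces. Two thousand pulses will release glutamate, but CNQX and APV block the recurrent excitation that would add uncontrolled firing. Vesicles release protons, which can briefly quench pHluorin, but buffering and diffusion clear them from the cleft far faster than a rise lasting tens of seconds, and faster bath flow would barely reach that space. Electrode products and heating are conceivable, although brief pulses in flowing, buffered saline give little reason to expect trouble. At room temperature there is also no heated inflow whose temperature depends on flow rate.

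Bafilomycin prevents reacidification, so each vesicle stays bright after its first fusion and retrieval does not subtract from the signal. It also lets resting vesicles brighten through proton leak and spontaneous fusion, which is what the unstimulated coverslips account for, along with bleaching. It can adsorb to tubing, but continuous delivery replenishes it, and nothing described suggests an inadequate block. Ammonium chloride disturbs cytosolic pH as well as vesicular pH, but it comes after the kinetics have been recorded. Normalizing to the plateau separates rate from pool size, and the residuals will show whether one exponential is a fair description. The fit therefore reasonably measures how quickly recycling vesicles undergo their first fusion during this train.

The alternatives bring side effects of their own. Tripling the flow triples bafilomycin consumption and can disturb the fluid level and focus. A local pipette adds setup time and position-dependent delivery between coverslips, in exchange for switching speed that this measurement never uses. Keep the usual 1 mL/min and book the rig.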